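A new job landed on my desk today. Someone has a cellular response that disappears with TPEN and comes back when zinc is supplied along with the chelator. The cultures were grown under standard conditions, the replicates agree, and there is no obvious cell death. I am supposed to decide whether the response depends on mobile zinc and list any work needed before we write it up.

Results like these come about when empty TPEN takes away something the cells need and occupied TPEN cannot. That something might be zinc, but I have to consider copper just as seriously. I might expect tight intracellular buffering to keep Cu(I) out of reach. However, each ion that TPEN does catch can be oxidised to Cu(II) and retained, so in air the exchange keeps running. Added zinc occupies the chelator, leaves slowly and competes even at equilibrium. I would see a rescue whichever of the two metals mattered, and more repeats won't change that.

My main request must therefore be a chelator that separates them. PSP-2 suits the purpose because it passes into cells and binds Cu(I) selectively, with a log K of 20. Bathocuproine disulfonate stays outside, so a negative result with it would not reassure me.

Here is my order of work.

1. I will find tolerated doses, testing copper-loaded PSP-2 too. Around 10 µM for five hours is a starting point for either chelator in fibroblasts. Neurons or long treatments need a fresh titration, from below 1 µM for TPEN.
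2. I will compare vehicle, TPEN, PSP-2 and PSP-2 bearing one equivalent of Cu(I) in the same run.
3. I will fill any gaps in the layout with additional concentrations or zinc-loaded TPEN.
4. Given enough material, I will quantify cellular metals by inductively coupled plasma mass spectrometry. The oxidation mechanism rests on work in buffer, so I want to see what our own cells lose.

I'll settle the interpretation now. If PSP-2 mimics TPEN and copper loading cancels its effect, I write that copper is implicated and a role for zinc is undetermined. If PSP-2 lowers copper without touching the response, I favour zinc and seek imaging or transporter evidence, because manganese and iron also fall with TPEN. If the loaded compounds still act, I look for an explanation other than metal withdrawal.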